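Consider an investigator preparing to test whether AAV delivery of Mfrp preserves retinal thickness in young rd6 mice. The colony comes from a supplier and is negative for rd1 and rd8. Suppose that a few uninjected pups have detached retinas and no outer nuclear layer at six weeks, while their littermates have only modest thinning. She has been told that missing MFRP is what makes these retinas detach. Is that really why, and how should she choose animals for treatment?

A role for MFRP loss in the detachment is possible but unproven. Such rapid degeneration points to homozygous Pde6b rd10, which purchased rd6 colonies can carry and rd1 assays miss. Homozygotes exaggerate the Mfrp phenotype, so their uneven allocation could hide or mimic a treatment benefit.

Before injecting, she should Sanger sequence Pde6b exon 13 in breeders and severe pups, reading c.1678C>T. Optical coherence tomography at four and six weeks can find homozygotes but cannot identify carriers. She should draw both vector and control groups from C/C parents only.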